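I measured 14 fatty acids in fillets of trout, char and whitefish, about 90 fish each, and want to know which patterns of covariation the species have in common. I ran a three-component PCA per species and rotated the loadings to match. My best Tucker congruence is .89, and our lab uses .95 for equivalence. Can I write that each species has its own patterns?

Not yet. Each PCA absorbs its own noise, and rotation can leave shared and specific patterns mixed. Even exactly shared components often miss .95 after the most favorable rotation.

Instead, force sharing and see what it costs, using common and cluster-specific simultaneous component analysis. Standardize within species and fit Xᵢ ≈ Fᵢ[C, Bᵢ]ᵀ, where C holds 3−s loading columns identical across species and Bᵢ holds s columns for species i alone.

Start C from pooled PCA and Bᵢ from each species' residuals. Take the SVD Xᵢ[C, Bᵢ] = UDVᵀ and set the scores to Fᵢ = √nᵢ·UVᵀ, for nᵢ fish. Update C by regressing the stacked data on the common scores, and Bᵢ by regressing each species' data on its specific scores. Repeat until convergence.

Plot explained variance for s = 0 through 3. Keep the smallest interpretable s beyond which fit barely improves, and report its C as shared.

Performance with so few groups is untested, and similar specific patterns can pass as common, so compare different starts and neighboring values of s.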